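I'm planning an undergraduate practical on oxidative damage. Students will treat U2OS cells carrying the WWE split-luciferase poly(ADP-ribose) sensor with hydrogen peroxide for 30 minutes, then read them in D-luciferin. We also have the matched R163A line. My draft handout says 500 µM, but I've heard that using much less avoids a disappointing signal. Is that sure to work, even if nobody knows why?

Yes. For your cells, sensor and timing, lowering the dose works whatever causes the suppression. Light output grows across roughly 12.5–50 µM and is held down beyond that, so 500 µM could persuade students that little happened. Have each bench treat both lines with vehicle and a twofold dilution series from 400 to about 3 µM, then plot treated over vehicle luminescence. R163A cannot bind the polymer, so a climbing sensor curve beside a level mutant curve demonstrates poly(ADP-ribose). For any single-dose exercise, change the handout to 25 µM.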